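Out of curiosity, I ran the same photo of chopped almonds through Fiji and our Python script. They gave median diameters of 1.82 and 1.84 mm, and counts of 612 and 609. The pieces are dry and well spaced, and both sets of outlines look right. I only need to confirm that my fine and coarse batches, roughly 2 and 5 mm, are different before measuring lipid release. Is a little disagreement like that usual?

Yes, that's entirely usual, and your agreement is very good: about 1% in median diameter and 0.5% in count. Programs differ slightly in how they threshold edges and handle tiny specks or pieces touching the border, which easily accounts for gaps that small. A difference of 0.02 mm is negligible beside the 3 mm between your batches.

Pick whichever program is more convenient and use the same settings for both batches. Photograph about three separate scoops of each with a ruler in the frame, mixing first because the fines settle. Record the median and the 10th and 90th percentiles to show how well the batches separate, then go ahead with your lipid release measurements.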